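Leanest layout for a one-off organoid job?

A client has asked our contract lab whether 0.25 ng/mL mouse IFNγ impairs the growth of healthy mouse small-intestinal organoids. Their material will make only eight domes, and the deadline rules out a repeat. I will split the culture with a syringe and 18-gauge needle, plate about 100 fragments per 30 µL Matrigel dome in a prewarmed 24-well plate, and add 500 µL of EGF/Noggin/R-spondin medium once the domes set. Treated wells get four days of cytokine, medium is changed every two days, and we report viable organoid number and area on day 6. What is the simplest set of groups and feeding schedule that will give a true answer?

Eight domes from one culture can support one comparison, so what matters is whether the two sets lead identical lives apart from the cytokine. Needle-split fragments vary in size and settle quickly, making the first and last domes plated unequal. With so few wells, that could pass for a treatment effect. Random allocation and a pretreatment image of each dome deal with it at no cost in material.

The four days also need placing within the six. Dosing from day 0 would expose freshly torn fragments and then allow two days of recovery, mixing impaired re-establishment with regrowth. Dosing from day 2 exposes sealed, growing organoids right up to the readout, which is what the client asked about. It also coincides with the feeds, so treated wells receive no extra fresh growth factors.

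The medium lacks added Wnt, leaving both groups reliant on their Paneth cells. If IFNγ damages those cells, however, the lost growth is a real effect, so the medium should stay. A generally failing culture would be obvious from poor budding in the controls. Less visible is loss of dilute cytokine to plastic, which would make both groups effectively untreated. A high-dose group would consume replicates without proving that the low dose arrived, whereas fresh stock diluted with carrier protein addresses that risk directly.

Run four vehicle and four IFNγ domes, randomly assigned. Plate all in plain growth medium, replace it on days 2 and 4 with vehicle or 0.25 ng/mL cytokine medium, and read on day 6. Use fresh cytokine aliquots with carrier protein, matched in the vehicle, and score each dome against its own day 2 image. I am fairly confident this will reveal substantial impairment in this culture, though a subtle effect could escape.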